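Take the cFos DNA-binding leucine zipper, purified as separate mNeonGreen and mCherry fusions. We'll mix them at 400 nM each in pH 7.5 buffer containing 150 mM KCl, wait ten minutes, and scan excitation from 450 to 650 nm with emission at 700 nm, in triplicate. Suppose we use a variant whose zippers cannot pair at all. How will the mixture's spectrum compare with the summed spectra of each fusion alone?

With emission collected at 700 nm, I am mainly watching mCherry's red tail, plus a little from mNeonGreen. Energy transfer would appear as extra signal when I excite mNeonGreen near 506 nm, so I need to ask whether that can happen without zipper pairing.

Chance encounters seem far too rare. At 400 nM, acceptors are spaced roughly 160 nm apart, against a Förster radius of about 5 to 6 nm. Only around 0.02% of donors have an acceptor that close, and diffusion adds little during a lifetime of a few nanoseconds. I would need concentrations around a hundred times higher to see much. Could the tags themselves stick? Pairing even 4% of them would require a dissociation constant near 10 μM. Both are engineered monomers from unrelated lineages, and 150 mM KCl screens weak electrostatic attraction, so that affinity is unlikely.

I should also consider shading of the excitation light. The mNeonGreen peak absorbance is roughly 0.05 over a centimetre, which could dim mCherry's small contribution there by about 5% in a standard cuvette. That would be a slight deficit and could not mimic transfer.

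I expect the mixture's spectrum to overlay the sum of the separate spectra to within a few percent, provided each is measured at 400 nM and buffer-subtracted. It will show the mCherry peak near 587 nm and the ordinary signal near 506 nm from mNeonGreen's tail and direct mCherry excitation, with no sensitised increase.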